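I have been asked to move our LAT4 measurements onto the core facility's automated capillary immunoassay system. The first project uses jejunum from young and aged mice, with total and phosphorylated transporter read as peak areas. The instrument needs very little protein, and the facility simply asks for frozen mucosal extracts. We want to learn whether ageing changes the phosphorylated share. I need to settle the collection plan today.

A capillary still needs full-length protein, and that is decided at dissection. If I scrape the lining, I will probably rupture cells amid mucus and digestive enzymes. Fast freezing cannot mend LAT4 that has already been cut, and uneven damage could pass for an age effect.

So I will harvest clean, whole villi at 0–4°C. I'll open the gut, wipe it lightly, and shake short pieces through three 20 mL changes of calcium- and magnesium-free PBS. After 30 minutes of slow rotation in PBS with 2 mM EDTA, I'll release villi into fresh PBS by inversion, first gently and then hard. I'll pellet them at about 400 × g and rinse them before sonicating and collecting membranes. Protease and phosphatase inhibitors will be present from collection onward.

My readout will be the actin-normalised phospho peak divided by the actin-normalised total peak. I have no firm figure for scraping losses or phosphorylation drift, so spare tissue goes first. I'll look for a weakened main peak and smaller fragments, with knockout material to establish specificity.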